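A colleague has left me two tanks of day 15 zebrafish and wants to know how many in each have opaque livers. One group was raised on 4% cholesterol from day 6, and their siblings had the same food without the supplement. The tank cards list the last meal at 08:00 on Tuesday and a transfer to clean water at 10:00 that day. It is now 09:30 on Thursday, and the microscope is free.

The usual thing is to image the larvae straight away and count the dark livers, which undercounts responders if they have eaten within the past day or so. Opacity takes about two days without food to show consistently. These cards, though, put both groups at 48 hours in clean water by the time I've set up. That concern doesn't apply, and I'll score them this morning as requested. Further waiting has no demonstrated benefit and would add to the risk of steatosis from starvation.

I'll anesthetize each fish and photograph it in transmitted light, using one setting for brightness, exposure and white balance throughout. Next to my visual call, I'll enter the liver's mean gray value divided by that of the muscle beside it, with low values indicating opacity. As always, I'll look for clear livers in the controls and confirm fat in a handful with Oil Red O.

My colleague will get the counts for each tank, recorded as fasting-associated steatosis after 48 hours.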